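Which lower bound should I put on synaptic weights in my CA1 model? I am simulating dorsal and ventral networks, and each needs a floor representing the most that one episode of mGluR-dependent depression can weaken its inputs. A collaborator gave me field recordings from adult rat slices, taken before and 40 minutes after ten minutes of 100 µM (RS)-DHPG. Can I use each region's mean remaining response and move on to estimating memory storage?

Those remaining responses arise from two properties together: how much depression the tissue can express, and what fraction the drug concentration recruits. At 100 µM that fraction is only around half. It also differs by region, since the EC50 is roughly 120 µM dorsally and 70 µM ventrally. Both floors would be too high, and your storage comparison would partly reflect drug sensitivity.

Ask your collaborator for separate slices at 0, 10, 30, 100, 300 and 1,000 µM, plus 3,000 µM for dorsal tissue. If only one addition is possible, request 1 mM.

For each slice, obtain the gradient of EPSP slope against fibre volley amplitude and calculate D = 1 − gradient after / gradient before. Fit D = Dmax × C^h / (EC50^h + C^h) against concentration C, leaving h free. Set each floor to baseline weight × (1 − Dmax), provided the top two concentrations agree and Dmax is tightly estimated.

Avoid simply doubling the existing depression, because those EC50 values are thinly supported. Until new recordings arrive, run the model across a range of lower floors.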